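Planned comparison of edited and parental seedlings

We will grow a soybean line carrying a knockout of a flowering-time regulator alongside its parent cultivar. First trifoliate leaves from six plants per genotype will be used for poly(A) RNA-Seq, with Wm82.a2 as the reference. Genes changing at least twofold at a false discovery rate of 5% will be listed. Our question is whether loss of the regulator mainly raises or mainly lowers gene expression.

That balance will be judged only after ribosomal DNA models have been set apart. The reference treats dozens as ordinary genes, and uneven rRNA carryover can push them jointly past both thresholds, potentially contributing a quarter or more of one direction. Transcripts matching nuclear or organellar rRNA at roughly 90% identity over 100 bases will be removed before normalization and testing. Ribosomal protein genes will remain. Since evidence for the size of this effect is sparse, we will also run the unscreened analysis and publish both pairs of totals.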